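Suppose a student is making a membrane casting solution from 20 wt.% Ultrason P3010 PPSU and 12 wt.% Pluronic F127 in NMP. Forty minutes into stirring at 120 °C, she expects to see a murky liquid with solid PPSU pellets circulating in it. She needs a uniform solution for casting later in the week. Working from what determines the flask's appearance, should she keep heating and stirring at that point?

Begin with the two things that can make such a flask look nonuniform. One is solid polymer that has yet to dissolve. The other is separation of already dissolved polymer into two liquid phases. At this composition, heating promotes the second, so haze that remains after dissolution cannot be heated away. That is when chilling to about −16 °C and returning to room temperature is useful.

Now apply the observation. Pellets are still visible, only forty minutes into mixing. It follows that some of the weighed PPSU has not entered the liquid, and the liquid has not reached its intended composition. Getting it there requires solvent to penetrate the pellets and chains to disperse from their surfaces. Heat speeds these processes, while stirring brings fresh liquid to the solid. Cooling now would only slow them.

Any haze left after dissolution and degassing can be dealt with once all heating is over. She should carry on at 120 °C and 800 rpm for the usual 5 hours, and confirm that the pellets have gone.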